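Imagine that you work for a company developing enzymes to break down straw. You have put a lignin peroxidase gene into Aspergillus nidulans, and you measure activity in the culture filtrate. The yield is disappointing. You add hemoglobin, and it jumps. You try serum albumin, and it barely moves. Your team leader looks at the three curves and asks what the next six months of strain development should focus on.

Most of you want to answer heme. But consider manganese peroxidase in the related fungus Aspergillus niger. There, heme-free soy protein or skim milk can do everything hemoglobin does for the titre, even with the protease regulator prtT deleted, while hemin may achieve nothing. Albumin gives only a small part of that benefit. Make it your sole control, and you credit heme with work that another protein could do.

Laboratories have had mixed outcomes, and your fungus and enzyme are different, so you have to test this.

First, autoclave 50 g/L stocks of soy protein and skim milk for 15 minutes. Filter your hemoglobin, because heating weakens your benchmark. Make the hemin fresh, so a spoiled stock cannot mislead you.

Second, put 5 g/L casamino acids in every flask to help separate nutrition from other protein effects. Compare no supplement, hemoglobin, soy, milk, hemin, and hemin plus protein. Use several doses, centered on 5 g/L for soy and 7.5 g/L for milk.

Third, assay daily for four days. Plain cultures can fade while supplemented ones are still climbing.

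Fourth comes the step that decides your six months. Subtract blanks, and match the day and protein dose. Take soy or milk minus plain, and divide by hemoglobin minus plain. Is the answer about one or more? Then you can reach that titre without adding heme. Put heme supply first only if hemin itself helps.

Fifth, tune the culture. For A. niger you would begin near 25 °C, initial pH 4.5 and 200 rpm, but your optimum may differ.

Finally, if protein works, keep it, provided you can accept an undefined medium and harder purification, and target proteolysis and secretion. The protein may distract proteases, although that is unproven. You can check by following enzyme survival in cell-free spent medium, with and without protein or protease inhibitors.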